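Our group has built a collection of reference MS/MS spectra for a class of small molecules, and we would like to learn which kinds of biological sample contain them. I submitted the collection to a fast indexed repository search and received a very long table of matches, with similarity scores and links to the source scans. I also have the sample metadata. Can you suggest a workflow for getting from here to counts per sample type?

Regard that table as a list of candidates. The index compares reduced versions of the spectra, so simply thresholding its scores can inflate counts many times over, beyond anything spot checks could fix.

Your main job is to follow every link and recompute the score from the untouched peaks. Put inaccessible scans aside. Use cosine = Σ(aᵢbᵢ)/√(Σa² × Σb²) with consistent intensity scaling, one-to-one pairs in the numerator and all peaks in the denominator. A 0.02 Da tolerance suits high-resolution data. Start by demanding more than 0.7 and at least three shared ions, and review sparse or marginal cases yourself. Skip this only if the tool already scores raw spectra, which recomputing a random subset will verify.

Note each query's retention separately. To put a lower bound on ambiguity, report how many retained hits, proportionally, belong to queries that also match isomers or other structures among firmly identified library entries.

Merge the metadata afterward, name your counting unit, and examine how rescoring and instrument type affect the pattern. Important matches need authentic standards, and missing ones do not demonstrate absence.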